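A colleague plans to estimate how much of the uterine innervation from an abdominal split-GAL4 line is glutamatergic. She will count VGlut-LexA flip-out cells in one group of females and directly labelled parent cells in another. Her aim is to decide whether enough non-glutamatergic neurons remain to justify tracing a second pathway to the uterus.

Most people would subtract the VGlut count from the parent and go looking for the difference. That requires the intersection to lie within the counted parent. Yet in one female abdominal line, and possibly others, VGlut stays below the parent while Cha, Gad1 and VGlut together nearly double it. A smaller count therefore proves no membership. She should count all three, compare their sum with the parent and report each separately, with no share or remainder. The tracing decision should rest on glutamatergic markers scored in the parent's own uterus-projecting neurons.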